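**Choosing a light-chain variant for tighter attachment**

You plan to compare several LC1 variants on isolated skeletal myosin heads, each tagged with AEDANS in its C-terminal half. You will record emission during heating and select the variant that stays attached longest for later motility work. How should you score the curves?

Scoring a blue step as "buried, so still attached" could select a variant that has fallen off. Ordinary LC1 labelled this way emits some 5 nm bluer when free, so either release or burial could produce the step.

Remove unreacted dye and measure each variant alone, cold and during heating, against its unheated complex in matching buffer. Wherever the free variant is bluer, treat the step as release only if independent measurements reproduce its timing and magnitude. Otherwise, leave its cause unassigned and rank attachment with a separate binding assay.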